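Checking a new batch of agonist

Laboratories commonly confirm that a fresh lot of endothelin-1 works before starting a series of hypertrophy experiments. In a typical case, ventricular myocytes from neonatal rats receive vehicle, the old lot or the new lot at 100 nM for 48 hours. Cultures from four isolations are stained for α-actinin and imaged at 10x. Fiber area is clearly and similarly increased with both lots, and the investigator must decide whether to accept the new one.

Accept the lot on the fiber area measurements. Average the wells within each isolation, divide by the matching vehicle value, and record each lot's response with its confidence interval across isolations.

Transcript measurements become necessary when judging inactivity in human iPSC-derived cardiomyocytes, where images can miss severalfold rises in NPPA or NPPB and endothelin-1 may even reduce fiber area. These cultures, however, come from neonatal rats, in which fiber area follows hypertrophic gene expression. The increase means what it appears to mean, and this decision requires no additional qPCR.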